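Can an identical freezing test judge the same cereals differently? Fluorescence from frozen and thawed leaves predicts winter survival poorly just after cold hardening, but better in late winter, possibly because leaf membranes first need natural frosts. A standard assay still reflects what its material has lived through.

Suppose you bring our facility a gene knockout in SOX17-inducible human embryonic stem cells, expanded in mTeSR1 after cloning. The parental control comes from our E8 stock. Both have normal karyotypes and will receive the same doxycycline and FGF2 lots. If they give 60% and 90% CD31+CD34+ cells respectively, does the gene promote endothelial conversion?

These samples share a test but have different pasts, and cells keep states acquired earlier. Maintenance medium corresponds to the weather before leaf collection, and induction to the freezer. The mismatch would disadvantage your knockout, so an irrelevant gene could appear important.

For SOX17/FGF2 programming, adaptation to albumin-free E8 gives around 90% purity, against 50–65% otherwise, which could explain your whole gap. The reason is unknown, and the evidence comes from a single line. Unlike winter weather, this history is yours to set. We ask users to grow knockout and parent side by side in E8, starting with three passages, and then induce and harvest them together. Attribute a deficit to the knockout only if it persists after that adaptation.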